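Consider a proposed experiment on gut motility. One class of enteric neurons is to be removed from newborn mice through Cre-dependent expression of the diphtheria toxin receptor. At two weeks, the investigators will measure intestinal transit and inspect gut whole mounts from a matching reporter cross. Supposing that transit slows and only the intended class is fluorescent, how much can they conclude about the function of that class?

Let a population normally contain N marker-positive cells at the endpoint. Suppose that a fraction f bears the receptor at dosing, and that toxin kills a fraction k of those. Assuming no replacement, indirect death or change in marker expression, the remaining count is

A = N(1 − fk).

Endpoint fluorescence appears nowhere in this equation. Using it to infer f requires a further assumption, that late labeling reflects early susceptibility. Permanent recombination does not guarantee lasting fluorescence. In mouse somatosensory cortex, Slc6a4-Cre (208Ito) labels layer 6 faintly at birth and undetectably a week later, while neonatal ablation leaves about half its marker-positive neurons. That warrants checking in gut.

Reporter imaging at dosing helps identify populations in which f may exceed zero, but it cannot supply k. We must therefore measure A for every population labeled at either age, and estimate N from equal areas of matched gut segments in toxin-treated Cre-negative littermates. This gives

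percentage remaining = 100 × A / N.

The ratio measures the deficit whatever its cause, and equals 100(1 − fk) only under our first assumptions. The investigators should add newborn whole mounts and obtain these ratios before crediting slow transit to one class.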